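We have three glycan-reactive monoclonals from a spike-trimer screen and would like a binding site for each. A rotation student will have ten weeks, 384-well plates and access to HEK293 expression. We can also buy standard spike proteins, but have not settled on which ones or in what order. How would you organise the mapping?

The ordering matters, because any staged search uses one fragment's result to decide which others are never examined. Yet fragments that share a sequence need not share its binding. Different endpoints might bury a surface or alter its sugars, though no one has established the explanation.

With subunits first, any of your three that missed S1 would be written off for both domains it would otherwise be tested on, and your student could spend the rotation searching elsewhere.

An antibody can be negative on S1 and strongly positive on its N-terminal domain, even when both are HEK293 products. The frequency is unknown, so buy trimer, S1, S2, N-terminal domain and receptor-binding domain together, and titrate all three antibodies on all five. Include two control antibodies per domain if you can, since each vouches only for its own epitope.

Use the remaining weeks to test the leads. Knock out each N-linked site of a binding domain, complex-type as well as oligomannose, and compare areas under the curves with wild type. Finish in intact soluble trimer, with candidate knockouts alone and combined, and a construct lacking the region.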